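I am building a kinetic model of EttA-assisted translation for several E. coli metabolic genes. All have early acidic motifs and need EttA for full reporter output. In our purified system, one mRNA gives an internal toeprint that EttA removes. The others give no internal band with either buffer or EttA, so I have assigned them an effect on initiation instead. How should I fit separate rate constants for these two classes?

Your data do not yet establish those classes. Toeprinting reports only ribosomes still attached to mRNA. Your blank templates could have an elongation obstacle at which ribosomes detach, and the fit would wrongly attribute that loss to initiation.

Reclassify them using EttA-EQ2, which binds ribosomes but cannot hydrolyse ATP to let go. Pair each native template with one encoding asparagine or glutamine at the acidic positions. Toeprint both with buffer, active EttA and the mutant, using 5 µM protein initially. Include sequencing ladders, ribosome-free reactions and retapamulin to mark the start.

The mutant's start-codon band is expected and does not support your initiation class. Other ribosomes can still reach the motif and be caught, so titrate downward if you see only that band. An internal mutant band that is absent with buffer and abolished by neutralisation suggests an unstable elongation complex, with its P site 15–16 nucleotides upstream.

Confirm assignments with reporter mutations before fitting. This lightly tested, qualitative approach supplies no rates, and a drop-off term needs separate evidence, such as released peptidyl-tRNA.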